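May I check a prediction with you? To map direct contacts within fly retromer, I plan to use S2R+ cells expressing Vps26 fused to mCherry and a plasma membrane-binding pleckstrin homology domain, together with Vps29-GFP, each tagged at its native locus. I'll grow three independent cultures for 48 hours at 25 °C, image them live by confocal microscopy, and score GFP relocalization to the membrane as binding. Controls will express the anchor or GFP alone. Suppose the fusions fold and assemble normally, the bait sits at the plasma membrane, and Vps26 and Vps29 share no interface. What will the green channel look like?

I first ask what else is in these cells. Retromer has a third subunit, Vps35, which binds Vps26 near its N terminus and Vps29 near its C terminus. S2R+ cells make their own, so normally assembling fusions will be linked without touching. Could there be too little Vps35 to matter? Heavily overexpressed partners might swamp it, but native-locus tagging keeps the subunits at comparable levels, so much of the Vps29-GFP should be bridged.

Could the other ingredients create a rim? The PH domain binds membrane lipid and has no reason to capture Vps29, while GFP and mCherry do not appreciably associate. Growth at 25 °C is normal, live imaging avoids fixation artefacts, and medium fluorescence would be diffuse. The controls address tag stickiness, but cannot reveal bridging.

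I therefore expect a green plasma membrane rim overlapping mCherry, absent from the controls, with some cytoplasmic or endosomal signal remaining, especially if untagged Vps26 alleles persist. Your scoring would wrongly call this a direct contact. I would deplete Vps35 by RNAi, expecting the rim to fade while checking that both fusions remain, and test direct binding with purified proteins.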